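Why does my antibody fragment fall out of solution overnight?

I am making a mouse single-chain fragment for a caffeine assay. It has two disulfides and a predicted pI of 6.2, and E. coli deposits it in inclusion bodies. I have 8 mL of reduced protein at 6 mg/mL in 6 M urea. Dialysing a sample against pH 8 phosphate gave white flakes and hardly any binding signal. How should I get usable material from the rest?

Try arginine free base, added after you set the phosphate pH, and leave the mixture untitrated. It will rise to about pH 10–10.5. That alkalinity can be part of the protection, possibly through charge repulsion and faster disulfide exchange, so the routine final adjustment to pH 8 may undo the benefit. Arginine hydrochloride will not give the rise. Evidence for the effect is thin, and many proteins refold well with arginine at pH 8, so compare conditions first.

1. Bring 20 mM phosphate with 50 mM NaCl to pH 8.0. Add 8.71 g/L arginine free base (50 mM), chill, and record the pH.
2. Keep one portion as it is. Take two others to pH 9 and pH 8 with HCl. If you can spare protein, include arginine-free carbonate at the untitrated pH to test alkalinity alone.
3. Stir 1 mL of protein on ice. Slowly add 1 mL of buffer containing 2 M urea, then 2 mL and 4 mL containing 1 M urea. The urea falls to 4, 2.5 and 1.75 M. Finish with 4 mL of urea-free buffer containing 0.2 M arginine, giving 0.5 mg/mL protein.
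4. Give each condition one small bag in its own cold bath. Dialyse for about 16 hours, then for 6–12 hours in fresh buffer.
5. Measure turbidity at 340 nm, soluble protein after spinning, and binding per milligram at one assay pH. Look for disulfide-linked oligomers on a non-reducing gel. Pick the greatest total binding activity, since a soluble fragment may be misfolded.
6. After folding, try an aliquot in your storage buffer before moving everything.

Use fresh urea and keep the alkaline stage cold and short to limit carbamylation, deamidation and disulfide damage. Test glutathione separately, as it can bring delayed precipitation. Skip this approach for alkali-sensitive fragments or those with a pI near 10.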